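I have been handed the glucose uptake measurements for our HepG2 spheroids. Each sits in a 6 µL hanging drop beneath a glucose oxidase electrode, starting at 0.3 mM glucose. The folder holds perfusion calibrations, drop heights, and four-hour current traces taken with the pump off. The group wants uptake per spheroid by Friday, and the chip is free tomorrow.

What I actually measure is peroxide, which may build up without perfusion and conceal depletion. Our chip might be fine, so tomorrow I will check with an enzyme-free electrode and spheroid-free drops.

If peroxide is substantial, I must model both species. I will multiply background-subtracted current by the fraction of volume remaining, then fit a·exp(−kP·t) + c·exp(−kt), measuring kP separately with peroxide alone. Glucose depletion follows k. Subtracting the enzyme's own rate constant and multiplying by the glucose amount remaining gives uptake. Since validation is thin, I will assay harvested drops too.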